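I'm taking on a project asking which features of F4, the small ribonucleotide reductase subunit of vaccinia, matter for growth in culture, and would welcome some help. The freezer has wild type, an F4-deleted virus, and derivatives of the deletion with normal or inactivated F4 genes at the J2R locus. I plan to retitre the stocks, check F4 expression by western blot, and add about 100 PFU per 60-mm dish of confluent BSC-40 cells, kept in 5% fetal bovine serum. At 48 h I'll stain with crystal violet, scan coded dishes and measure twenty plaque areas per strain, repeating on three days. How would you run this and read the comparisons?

Insertion at J2R disrupts the viral thymidine kinase, so both add-back viruses lack another enzyme of nucleotide supply. To confuse your results, that loss would have to shrink plaques appreciably, but vaccinia without thymidine kinase grows well in established lines such as BSC-40 kept in serum. Your normal and inactivated add-backs also share the disruption, so it cannot explain a difference between them.

I would run it as planned. Choose isolated plaques by a fixed rule so that small ones are fairly represented, and compare mean log areas with each day as a replicate, giving three per strain.

Wild type against the deletion shows how much F4 contributes, and you should expect smaller plaques without it. Recovery to about wild-type size with the normal gene assigns that defect to F4 and also confirms that losing J2R costs little. Then compare each inactivated version with the normal add-back. Smaller plaques with similar F4 levels on the blot mean that the altered feature matters for growth and spread.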